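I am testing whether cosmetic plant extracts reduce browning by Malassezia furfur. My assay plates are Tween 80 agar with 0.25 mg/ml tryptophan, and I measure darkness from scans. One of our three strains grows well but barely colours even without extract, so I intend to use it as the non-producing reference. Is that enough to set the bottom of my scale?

Your reference was chosen on plain Tween 80 agar at low tryptophan, where a competent strain can look blank. Browning also responds to carbon and inorganic sulfur, so nutrients in an extract could shift your baseline.

Grow all three strains on peptone-free mDixon with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C. If that strain remains pale, try glucose, salts and lipid agar containing sulfate for about ten days. Drop it as a reference if either browns. Run the assay on a base giving clear, unsaturated colour, with tryptophan-free controls.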